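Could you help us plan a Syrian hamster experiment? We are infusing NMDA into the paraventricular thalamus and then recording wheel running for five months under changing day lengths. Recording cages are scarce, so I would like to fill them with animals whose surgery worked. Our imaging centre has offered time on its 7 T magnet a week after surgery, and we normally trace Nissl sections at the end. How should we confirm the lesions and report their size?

Ask to move your booking to the day of surgery. At 7 T, an effective infusion produces a bright T2 region that is distinct and at its largest after one hour. By a week it is faint, and by two weeks it has gone. This guidance rests on limited rat work and other labs report mixed results, so begin with a hamster pilot.

1. Scan pilot animals given NMDA or vehicle one hour after infusion. Start with T2-weighted turbo-RARE at TR 2000 ms and effective TE 48 ms, with 0.08 mm pixels and 0.3 mm slices.
2. Confirm that the dark needle track ends on target. Outline the bright region and multiply the summed areas by slice spacing. Vehicle should leave only a trace.
3. Compare these volumes with pilot histology. If successes and failures separate, set a cutoff between them, and scan each later hamster the same way before giving it a cage.
4. Keep bright volume out of your estimates of damage. It averages roughly five times the final lesion, and the ratio varies too widely for division by five to work.
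5. After recording ends, cut 40 µm sections and block them free-floating. Incubate in mouse anti-NeuN at 1:2000 for 18 hours at room temperature. Follow with biotinylated secondary at 1:500 for one hour, avidin-biotin peroxidase and diaminobenzidine.
6. Choose a random start and trace the neuron-free zone, including gliosis, on every fourth section. Multiply summed area by 0.16 mm, and add sections if the Gundersen-Jensen coefficient of error exceeds 7%.

The change of stain matters most to the size you publish. Cresyl violet colours glia as well as neurons, so low-magnification tracing recovers only about half of the lesion, and less after five months. If you compare the stains yourself, measure an undamaged structure with both to rule out unequal shrinkage.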